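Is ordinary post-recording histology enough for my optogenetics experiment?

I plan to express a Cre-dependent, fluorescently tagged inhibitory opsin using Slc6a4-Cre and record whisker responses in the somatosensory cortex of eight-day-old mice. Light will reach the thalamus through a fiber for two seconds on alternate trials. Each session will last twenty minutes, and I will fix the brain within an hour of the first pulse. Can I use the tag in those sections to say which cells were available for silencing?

Yes, those sections are the right evidence.

A final map can mislead when the manipulation and the imaging fall at different stages of development. With this driver, a reporter faintly marks layer 6 at birth and no longer does so a week later. Toxin-receptor ablation in newborns depletes that layer's marker-positive neurons by about half, so week-old reporter tissue leaves out part of the damage.

You are fixing within the hour, and your fluorescent tag is on the very protein that does the silencing. The histology therefore shows which cells carried it while the light was on. A cell that had opsin only at some earlier age could not respond to your pulses.

You can follow the normal routine.

1. Fix the brain as planned, and cut sections that cover the thalamus, the fiber track and the cortical recording site.

2. Image the tag with consistent settings, using opsin-negative tissue to judge background. Distinguish labeled cell bodies from axons, since tagged thalamic fibers will also be visible in cortex.

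3. Locate the fiber tip and compare the expression pattern with the region you expect the light to reach. Direct silencing requires both opsin and adequate illumination. Apply your placement and expression criteria without reference to the size of the physiological effect.

4. Compare whisker responses on light and no-light trials within each pup. Run the same illumination in opsin-negative littermates to account for heating and light artifacts, and confirm electrically that the light suppresses thalamic firing, as you would for any inhibitory opsin.

5. Present the expression pattern and fiber position alongside each animal's result, using animals as the replicates for your group conclusion.

There is no need here for a newborn mapping cohort or for counts of surviving neurons. Go ahead and report the tag in your day-eight sections as the map of cells carrying opsin during the experiment.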